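A measurement that responds to several things exaggerates whichever one we name it after.

Total DNA from freshly harvested oocysts, the egg-like stage of the parasite Eimeria, looks like a parasite yield. Yet hardly any sequencing reads may belong to the parasite, probably because host and bacterial DNA survives the cleaning.

Similarly, magnetic particles extracted from bacteria are quantified as total iron. Unbroken cells also follow the magnet, so a poor extraction can appear the most productive, probably because those cells bring all their iron along. In both cases, purification lets through something that the assay cannot distinguish from its target.

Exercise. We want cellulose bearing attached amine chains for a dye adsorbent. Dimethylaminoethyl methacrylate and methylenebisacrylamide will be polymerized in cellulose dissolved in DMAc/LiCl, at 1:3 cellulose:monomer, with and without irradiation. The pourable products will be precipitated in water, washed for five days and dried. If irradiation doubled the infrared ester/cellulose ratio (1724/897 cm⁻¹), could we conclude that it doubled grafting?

Solution. The ester band, like total DNA or iron, says nothing about where its source resides. Attached chains are the target, while the counterpart of foreign DNA and whole cells is crosslinked polymer microgel. Cellulose regenerates around this gel, and washing cannot dissolve it. It can raise the ratio tenfold or more, so a doubling might chiefly mean that irradiation makes more gel. We could adopt a treatment that attaches little extra polymer.

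Because microgel can account for most apparent grafting, the comparison must be made without it. Storage, which helps with oocysts, offers nothing here. The useful property is size: at about 30 µm, the particles can be removed while the cellulose remains dissolved.

Dilute each mixture fivefold with DMAc/LiCl, keeping water out. Centrifuge at about 1,450 × g for 10 minutes and filter the supernatant through a 10–16 µm sintered funnel. Only then precipitate, wash and dry. Compare the soluble fractions' ratios as relative grafting indices, and report each microgel mass separately.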